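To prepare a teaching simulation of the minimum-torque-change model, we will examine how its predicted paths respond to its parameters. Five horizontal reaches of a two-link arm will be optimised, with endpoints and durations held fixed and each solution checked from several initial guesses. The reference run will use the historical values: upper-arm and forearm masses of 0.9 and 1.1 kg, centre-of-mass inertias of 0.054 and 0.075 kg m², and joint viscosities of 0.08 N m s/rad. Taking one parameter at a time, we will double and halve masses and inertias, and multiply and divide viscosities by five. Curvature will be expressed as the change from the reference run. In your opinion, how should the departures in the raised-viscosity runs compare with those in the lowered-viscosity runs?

The minimum-torque-change model describes brisk reaches in which inertia supplies most of the torque, and a local sensitivity analysis relies on its baseline being representative. The historical inertias are large: a uniform 1.1 kg forearm about 0.3 m long would have a centre-of-mass inertia of roughly 0.008 kg m², against the stated 0.075. Adding the parallel-axis term reduces the discrepancy about the elbow to roughly threefold. This baseline will mute the influence of viscosity and could alter its ranking against the other parameters. It would reverse the comparison between raised and lowered viscosity only if the response flattened or turned back just above the reference value.

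The torque scales suggest that it does not. With effective inertias of roughly 0.1 to 0.3 kg m² and a characteristic angular frequency near 10 rad/s, viscous torque at 0.08 N m s/rad is only about 3 to 8% of inertial torque. Dividing by five removes most of an already small term. Multiplying by five raises it to about 15 to 40%, enough to reshape the optimum without dominating it.

The perturbations are also unequal in absolute size. Raising viscosity to 0.40 adds 0.32 N m s/rad, whereas lowering it to 0.016 removes only 0.064. A linear response would give departures in a ratio of five to one. Where the leading effect depends on viscosity squared, as it can when the cross term between inertial and viscous contributions largely cancels, the ratio approaches 25 to one.

The raised-viscosity runs should therefore depart considerably more from the reference, roughly fivefold or more and generally in the opposite direction, while the lowered-viscosity paths should nearly overlie it. The size and sign of the curvature change will vary among the five reaches. This asymmetry is the expected behaviour of a lightly damped arm and can be taught as such for these parameter values.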